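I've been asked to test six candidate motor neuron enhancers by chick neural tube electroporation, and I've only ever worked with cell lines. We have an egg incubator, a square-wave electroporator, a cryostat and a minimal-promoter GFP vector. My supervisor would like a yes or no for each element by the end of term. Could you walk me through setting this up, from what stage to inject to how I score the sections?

Electroporate at HH12 to 14 and score 48 hours later, once motor neurons have differentiated. Spend two weeks practicing with controls while you clone.

1. Get a ubiquitous mCherry plasmid to mark electroporated cells, a known motor neuron enhancer such as Hb9 in your vector, and Isl1/2 and MNR2 antibodies. Empty vector is your negative control.
2. Incubate eggs on their sides at 38°C, humidified, for about 50 hours. Withdraw 3 mL of albumen and cut a window.
3. Using a pulled capillary, fill the neural tube with 1 to 2 µg/µL reporter, 0.5 µg/µL mCherry and Fast Green.
4. Add saline, flank the trunk with electrodes 4 mm apart, and give five 50 ms pulses at about 25 V, lowering this if survival is poor. Tape tightly, since drying kills. Allow a dozen eggs per construct.
5. Fix well-electroporated embryos in 4% paraformaldehyde for two hours on ice, sink in 30% sucrose, section at 14 µm and immunostain.
6. Count the GFP-positive fraction of red motor neurons and of other red cells, blind, in five sections from each of five embryos.

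Call yes when GFP consistently exceeds empty vector and favors motor neurons. A no means inactive at this stage, and counts only if mCherry reached the motor column. If it keeps missing, set the positive electrode slightly more ventrally.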